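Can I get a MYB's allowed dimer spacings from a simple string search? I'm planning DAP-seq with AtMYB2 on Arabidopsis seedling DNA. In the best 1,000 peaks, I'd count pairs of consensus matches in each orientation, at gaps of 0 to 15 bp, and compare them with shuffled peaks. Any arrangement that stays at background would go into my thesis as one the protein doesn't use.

Your search will miss a real site. When AtMYB2 copies face outward 0–1 bp apart, one half-site can prefer entirely different bases from the monomer, so even the commonest dimer site can show no enrichment as a consensus pair.

Run high-throughput SELEX with full-length protein, and learn matrices spanning the whole dimer without forcing either half to match the monomer. Scan real and shuffled peaks, then change the altered half's informative bases and rescan, expecting severalfold fewer matches. Keep your counts for wide gaps, and call unenriched tight ones unresolved until you have the matrices.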